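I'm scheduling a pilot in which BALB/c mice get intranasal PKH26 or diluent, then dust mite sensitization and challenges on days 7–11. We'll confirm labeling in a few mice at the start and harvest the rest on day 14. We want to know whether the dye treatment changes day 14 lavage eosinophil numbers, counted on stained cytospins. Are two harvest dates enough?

Your schedule skips the challenge week, when a temporary change could pass unnoticed. That matters if the conclusion depends on what happened in the gap. It does in macrophage tracking: dendritic cells can briefly acquire PKH26, possibly by engulfment, while granulocytes and monocytes stay negative. Anyone reading dye as evidence of residency therefore needs to check exposed mice during challenge.

That transfer may well occur in your animals, but you identify eosinophils by morphology, and fluorescence never enters the count. Any effect of the dye on day 14 numbers, by whatever route, is already included in your comparison.

Keep the two dates. Randomize mice to dye or diluent, lavage them identically, count the slides blind, and compare total eosinophils on day 14.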